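# Mapping community traits from range maps

When mapping a trait average over individuals, you might expect even rough abundance weights to beat treating rare and common species alike. Yet equal species weights usually track abundance-weighted ground counts better than population divided by range area, typically explaining roughly a third of the variation rather than under a tenth. They also outperform weights from mean survey counts or climate-based abundance models.

Against each weighting method separately, this holds for most trait means and proportions in midwinter bird counts, mainly North American, on a 20 km grid. It isn't established for other taxa, seasons, regions or resolutions, or for traits strongly tied to abundance.

In such counts, local abundance is on average nearly unrelated to body mass and generation length, and rarely differs detectably by diet or migratory class. The likely reason equal weights win is that ignoring abundance adds little bias, while crude weights add error. However, uneven detection and rounding counts up could hide trait–abundance relationships and flatter equal weights.

Weighting is still right for some metrics. For the proportion of vertebrate eaters, count-based weights do much better. For nomads, weights explain more variation but understate differences between sites.

1. Start by trimming ranges to each species' elevational limits. This is workable, though its advantage over untrimmed ranges isn't established. To tell whether it is working, compare both mapped richness and species lists with surveys, because richness can match closely while lists overlap by only about half.

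2. When you lack detailed local abundance data, overlay the ranges with equal weights. This needs no abundance estimates and fits best on more metrics than any one of the three weighting methods.

3. Check each metric at held-out sites, using unrounded, effort-corrected counts, adjusted for detection where possible. Compare equal-weight and abundance-weighted maps with the observed abundance-weighted values, using identical species sets. Examine both R² and the slope of mapped against observed values, which ideally equals one. Under any of these methods, slopes average less than half that, and maps miss functional divergence in mass or diet almost entirely.

4. Screen for trait–abundance relationships too, but do not rely on that screen alone, because it can miss useful weights. After these checks, the first thing to try is weighting only the metrics whose held-out fit improves, although the benefit of this selection rule isn't established.

Keep equal weights where R² and slope are as good or better, try abundance weights where they clearly win, and collect local counts where both fit poorly.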